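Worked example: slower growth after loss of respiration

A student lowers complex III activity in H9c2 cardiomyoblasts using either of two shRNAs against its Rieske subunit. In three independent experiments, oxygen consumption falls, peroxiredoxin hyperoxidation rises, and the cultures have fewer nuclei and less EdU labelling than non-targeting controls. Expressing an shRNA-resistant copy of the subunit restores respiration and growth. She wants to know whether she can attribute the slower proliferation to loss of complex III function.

Data like these arise when cells lose a subunit needed for electron transfer and can no longer support their usual rate of division. The question is whether the treatment could have slowed them by some other route.

That concern is serious when the treatment is micromolar antimycin A. The drug is a fermentation-derived mixture, and one lot can arrest H9c2 cells while others produce similar hyperoxidation and leave growth largely intact. Such a result needs replication across lots before it is assigned to complex III.

This student, however, depleted the subunit genetically. Her cultures were never grown in antimycin, so there are no lots to compare. The relevant risk is off-target silencing, which her two shRNAs and rescue already address.

She should proceed with the ordinary analysis. For each culture, she calculates doublings as log2(final count/initial count) and subtracts the value for the matching non-targeting control. She then reports the mean difference and its confidence interval across experiments, alongside EdU labelling and the rescue. She can attribute the slowdown to loss of complex III function under her culture conditions.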